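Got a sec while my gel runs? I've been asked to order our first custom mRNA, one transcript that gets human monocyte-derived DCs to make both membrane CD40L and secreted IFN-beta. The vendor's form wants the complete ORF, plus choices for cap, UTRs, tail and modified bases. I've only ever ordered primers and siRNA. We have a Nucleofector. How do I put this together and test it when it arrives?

Order full-length human CD40L without its stop codon, then GSG-P2A, then human IFN-beta with its signal peptide and stop. CD40L goes first because a type II protein may barely reach the surface behind a secreted one, even while secretion looks normal. That isn't certain for this pair, but it's the safer default despite the P2A remnant on CD40L's extracellular end. Choose Cap 1, the vendor's standard UTRs with a Kozak, a 100 to 120 base poly(A), full N1-methylpseudouridine and dsRNA removal to limit background activation. Get matching GFP mRNA too.

Try 2, 5 and 10 micrograms per million immature DCs with Lonza's human DC kit and program, alongside mock and GFP controls. Check viability, surface CD40L and secreted IFN-beta at 6 and 24 hours, plus CD83, CD86 and IL-12p70 at 24.

CD40 on DCs can mask or internalize CD40L, so if staining is weak, try intracellular staining or HEK293T cells before blaming the mRNA.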